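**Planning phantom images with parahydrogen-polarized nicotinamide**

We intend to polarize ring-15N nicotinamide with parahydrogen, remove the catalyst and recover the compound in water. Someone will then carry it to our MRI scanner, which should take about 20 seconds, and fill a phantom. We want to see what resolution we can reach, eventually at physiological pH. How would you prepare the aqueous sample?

Test the pH of the carried solution before committing to saline or neutral buffer. In at least one dissolution DNP setup, nicotinamide's ring nitrogen loses all observable signal in neutral transfer but stays polarized at pH 12–13. Neither D2O nor a transfer magnet fixes it there. Even DNP labs get differing results, so for parahydrogen this is a reason to test, and base may or may not help.

1. Leave your polarization chemistry alone. Change only the water phase used after catalyst removal, so that you are comparing transfers.

2. Prepare a pH 13 medium with 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, plus a neutral medium with the same Tris and EDTA. Check on an unpolarized run that the basic sample ends up at pH 12–13. Make samples fresh, because nicotinamide slowly hydrolyzes to nicotinate in base.

3. Work out the neutralization on that unpolarized sample. Start from about 10 μL of concentrated HCl per 500 μL and adjust, since it is easy to overshoot.

4. Polarize matched samples from one batch and recover one in each medium. Keep the concentration, volume, walking route and delay equal.

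5. At the scanner, add the acid to the basic sample, shake vigorously for about 4 seconds and immediately take a simple spectrum. Record the neutral sample with identical settings. In the DNP setup, neutralizing costs about 80% of the polarization, ranging from half to nearly all, so it must be part of your comparison.

6. Confirm both final pH values, compare the ring peaks and repeat if possible. For early phantoms that can stay alkaline, also compare without the acid.

If neutral transfer gives a usable peak that is at least as large, image with neutral solution. If the basic route is clearly ahead and leaves enough for your resolution, carry the sample in base.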